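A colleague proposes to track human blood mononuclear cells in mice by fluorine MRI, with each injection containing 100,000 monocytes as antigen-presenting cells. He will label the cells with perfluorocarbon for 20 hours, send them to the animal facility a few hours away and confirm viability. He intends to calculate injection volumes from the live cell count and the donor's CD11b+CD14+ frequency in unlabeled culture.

Good viability cannot validate this dose. In at least one version of this workflow, human cells remain about as viable as controls while their measured CD11b+CD14+ fraction shrinks roughly tenfold. For now he should expect 5–12% of the unlabeled frequency, but simply injecting more would be premature, because that reading does not establish how many monocytes remain.

He should send a matched unlabeled culture along and count live monocytes in both with beads, using HLA-DR and CD64 instead of CD14. He should then set each injection volume to 100,000 divided by the labeled suspension's measured monocyte concentration.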